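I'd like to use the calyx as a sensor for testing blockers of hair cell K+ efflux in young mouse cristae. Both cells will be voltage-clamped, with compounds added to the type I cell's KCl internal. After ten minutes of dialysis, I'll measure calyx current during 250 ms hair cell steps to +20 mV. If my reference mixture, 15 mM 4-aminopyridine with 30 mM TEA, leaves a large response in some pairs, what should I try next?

Best answer. Your delivery pipette contains the very substance your sensor detects, and the two are almost touching. In any such assay, a breach lets the substance bypass the pathway under test. Blocking that pathway then does little to the signal, and an effective inhibitor looks weak.

Your mixture should nearly abolish the evoked currents in both cells of an intact pair. If the hair cell seal fails during dialysis, however, depolarizing commands can still give a time-locked calyx current with fast and slow phases, probably because K+ flows directly from the tip. You might reject a good compound or propose a drug-resistant form of transmission.

Before raising the dose, open the unsubtracted presynaptic traces for those sweeps. A holding current near −10 nA at −100 mV suggests an open pipette. Build ±10 mV steps around −100 mV into every block, and require membrane capacity transients. Normally you should also require voltage-gated currents and tails, but successful block suppresses those, so in treated cells lean on capacitance and a resistance above roughly 100 MΩ.

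Then see whether the surviving calyx response jumps symmetrically on and off, and whether its time constant falls within about 10% of the calyx's own after a +10 mV step. Both favour the artifact. Drop the failed blocks and repeat the same dose in fresh pairs.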